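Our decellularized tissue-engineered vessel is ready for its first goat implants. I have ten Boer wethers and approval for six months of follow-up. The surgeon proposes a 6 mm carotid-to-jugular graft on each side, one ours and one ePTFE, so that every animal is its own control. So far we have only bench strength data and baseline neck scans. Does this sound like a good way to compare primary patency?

Neither jugular is left untouched in that proposal. Both materials can provoke outflow stenosis within a month or so, and if collateral veins cannot compensate, the resulting brain edema can cost you the goat.

Instead, randomize five wethers per material, one graft each, balancing sides. A firm patency comparison will need more animals. Include both jugulars in weekly ultrasound. Narrowing on both sides endangers the brain first, so seek veterinary review without waiting for occlusion.

Not every lab sees this problem, so inspect your earliest animals' veins past week four to judge it locally.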